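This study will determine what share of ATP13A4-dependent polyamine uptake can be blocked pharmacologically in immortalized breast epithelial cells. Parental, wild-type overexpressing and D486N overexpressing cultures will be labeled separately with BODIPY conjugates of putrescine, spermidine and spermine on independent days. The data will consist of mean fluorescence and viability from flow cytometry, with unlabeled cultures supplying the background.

The primary blocker will be the competing substrate methylglyoxal bis(guanylhydrazone) (MGBG). Each line will receive 10 µM MGBG or vehicle for 30 minutes, followed by 1 µM probe for two hours.

Benzyl viologen will serve only as a pilot comparator. Its ability to inhibit native uptake in one line does not predict an effect on overexpressed ATP13A4 in another, where uptake can continue unchanged. Defining transport by sensitivity to that drug could therefore miss nearly all of it.

For each probe and day, we will subtract background and calculate the wild-type minus D486N difference under each treatment. The endpoint will be 1 − (difference with drug)/(difference with vehicle). Parental and D486N readings are expected to stay essentially constant, and any shift or loss of viability will be reported.

If a drug has no effect despite a large difference between genotypes, we will treat the drug as suspect and base our conclusion on the genotypes. Signal remaining after MGBG will not be assumed to be independent of ATP13A4. Because prior support comes from one overexpression background and no purified protein, the pilot must confirm inhibition, and we will make no claim of direct or specific binding.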